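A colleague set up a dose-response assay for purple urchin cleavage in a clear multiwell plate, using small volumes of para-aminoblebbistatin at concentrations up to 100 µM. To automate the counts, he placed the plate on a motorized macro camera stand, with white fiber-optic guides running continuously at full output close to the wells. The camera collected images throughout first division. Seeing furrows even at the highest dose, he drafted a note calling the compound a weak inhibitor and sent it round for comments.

The conclusion about potency should wait, because the camera stand may have reversed the inhibition. Intense white fiber-optic light can release these embryos from a 100 µM block within 5–7 minutes, whatever instrument it is attached to. The drug's photostable reputation does not guarantee protection, and this plate was lit far longer than that. Solvent wells cannot reveal the problem, since they divide anyway.

He should prepare duplicate plates from one fertilization, keeping one under foil and running the other on the stand. He should measure well temperatures and match them, as warming has not been ruled out as a contributor. About half an hour after controls cleave, he should fix both plates under dim light. They can then be photographed at any brightness.

The dose-response curve should come from the covered plate, with furrowing and complete division tallied separately. At 50 µM, substantial furrows are expected even though most embryos fail to divide. More division on the lit plate would implicate the imaging conditions, a check worth making because the light threshold remains unknown.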